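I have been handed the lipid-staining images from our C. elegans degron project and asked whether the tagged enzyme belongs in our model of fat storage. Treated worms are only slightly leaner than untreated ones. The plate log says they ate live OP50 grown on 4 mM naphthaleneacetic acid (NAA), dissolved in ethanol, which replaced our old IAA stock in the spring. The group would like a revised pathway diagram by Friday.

I cannot draw or erase that arrow yet, because less food could also make worms lean. Our spring switch probably left that risk intact: either acid in ethanol can give poorer lawns at this dose than the potassium salt, K-NAA, in water. That is not firmly established, so I will seed plates side by side.

The weak response might also depend on our auxin. With no dependable favorite, I will stain equally fed worms from both K-NAA and IAA plates, including untagged animals and matching solvent controls. The arrow stays provisional until then.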